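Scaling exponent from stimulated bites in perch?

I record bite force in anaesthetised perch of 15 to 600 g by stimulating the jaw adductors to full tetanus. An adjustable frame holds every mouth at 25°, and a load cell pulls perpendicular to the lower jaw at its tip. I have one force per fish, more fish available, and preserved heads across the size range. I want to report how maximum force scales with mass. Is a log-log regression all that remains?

Not yet. Your regression would describe force at 25°. The angle of greatest force may move as fish grow, so an identical angle can capture nearly all of a small fish's capacity and much less of a large one's, or the reverse. A common force-angle curve cannot repair this, because it would multiply every reading by the same number.

Your frame allows a direct solution. Step each new fish through angles that bracket its peak, in random order and with rests, subtracting passive tension at each. Regress the logs of those individual peaks on log mass, and you need no angle correction.

To use the existing readings as well:

1. Fit force-angle curves to the new data by size class.
2. Regress the optimum on mass, pooling only if the data support a constant optimum.
3. For each earlier fish, calculate f = predicted force at 25° / predicted peak force for its mass.
4. Divide its reading by f and refit.

Size-related shifts have little direct evidence behind them, so assume no direction for perch until you have those curves.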